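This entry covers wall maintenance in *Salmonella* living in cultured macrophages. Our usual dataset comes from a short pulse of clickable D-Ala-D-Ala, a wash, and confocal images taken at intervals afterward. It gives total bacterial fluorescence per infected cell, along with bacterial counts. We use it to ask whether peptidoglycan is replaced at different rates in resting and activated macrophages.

1. Find a fast, reversible inhibitor that abolishes labeling when given with probe in both macrophage states. This matters most, because retained probe can keep totals level despite rapid turnover. *Salmonella* builds septa without MreB, so MP265 alone may fail. Neither β-lactams nor D-cycloserine provide a suitable block.
2. Split washed cultures among inhibitor, vehicle, and excess D-Ala-D-Ala. Competition alone may leave relabeling largely intact.
3. Collect at 0, 5, 15, 30, 45 and 60 minutes, then hourly, to cover fast and slow loss.
4. Release extra wells from inhibition at one hour and fix after 30 and 60 probe-free minutes. A rebound shows that stored or recycled label remains available.
5. Fit background-subtracted totals per infected cell under inhibition to A·exp(−kt) + C, since totals escape dilution by division. Quote ln(2)/k as a half-life during arrest, which may itself affect degradation.
6. Check counterstain, viability and a second blocker, because killing also removes signal.

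A full sacculus may truly turn over slowly. If vehicle and blocked curves match, the ordinary chase suffices.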